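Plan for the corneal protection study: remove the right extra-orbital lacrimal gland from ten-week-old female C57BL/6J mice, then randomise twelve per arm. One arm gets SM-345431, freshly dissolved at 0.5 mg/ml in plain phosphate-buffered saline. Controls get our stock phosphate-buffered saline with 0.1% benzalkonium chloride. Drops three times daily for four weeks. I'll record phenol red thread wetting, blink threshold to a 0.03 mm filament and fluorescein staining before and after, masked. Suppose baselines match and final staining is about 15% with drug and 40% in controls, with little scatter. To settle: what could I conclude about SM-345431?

A vehicle-controlled eye drop study relies on the control liquid being harmless, or at least identical to the liquid carrying the drug. Plain buffered saline meets that requirement, but this stock does not. Benzalkonium chloride is a cationic detergent that disrupts the tear film, damages epithelium and injures corneal nerves, and only the controls receive it.

Its use as a preservative rests on low concentrations, typically 0.005 to 0.02%, and on tears diluting and clearing each drop. Here the concentration is five to twenty times higher, in the range used deliberately to induce dry eye in mice, and the eyes have lost a major source of tears. To explain the result, it would need to add about 25 percentage points of staining. That is entirely plausible after 84 doses. Blink threshold and thread wetting offer no independent check, because nerve injury and inflammation can alter both. Matched baselines, masking and low scatter cannot expose a difference introduced by the drops themselves.

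Repeated instillation and handling might also irritate the cornea or change tearing. However, both arms share that schedule, and plain saline is mild and, if anything, lubricating. It is very unlikely to create a gap of this size.

The result would therefore show only that eyes given SM-345431 in plain saline stain less than eyes given 0.1% benzalkonium chloride. Preservative injury probably accounts for much or all of the gap, and an inactive drug could give the same figures, so protection would be neither established nor excluded. Before starting, the control should be changed to the same preservative-free saline used to dissolve the drug, matched for pH, osmolality and drop volume. If the study has already been run, both arms need repeating concurrently on that basis.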